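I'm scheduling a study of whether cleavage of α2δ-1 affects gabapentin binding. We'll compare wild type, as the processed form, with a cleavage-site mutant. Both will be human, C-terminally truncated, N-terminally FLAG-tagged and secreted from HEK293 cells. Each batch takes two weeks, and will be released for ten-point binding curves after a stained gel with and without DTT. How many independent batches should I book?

The number depends on there being a real contrast between your groups, and your only check of that contrast is gel mobility. A band's movement doesn't identify what, if anything, the molecule has lost. If it puts a sample in the wrong category, replication just makes the wrong comparison more precise.

Here the wild type is the doubtful category. In this soluble format it is mostly uncleaved, yet DTT moves it from around 200 to 180 kDa, much as removal of δ would. The effect has no established explanation. You could spend months comparing two largely uncleaved proteins, find similar affinities, and wrongly announce that you had shown cleavage to be irrelevant. Good binding wouldn't alert you, since uncleaved preparations bind gabapentin with an apparent dissociation constant near 200 nM.

Book one pilot batch of each, and replace the release test, because a drop of the right size doesn't prove processing. Use a δ-specific antibody to see whether the reduced main band still includes the C-terminal part. FLAG can't tell you, as it stays on the large band regardless. Also obtain MALDI-TOF masses with and without reduction. Agreement within about 0.1 kDa points to one chain, while cleavage predicts a loss of about 11 kDa plus glycans. Allow time to repeat under denaturing conditions if the methods disagree. Neither gives a precise cleaved fraction, but both should show substantial processing of the wild type before you book any replicates.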